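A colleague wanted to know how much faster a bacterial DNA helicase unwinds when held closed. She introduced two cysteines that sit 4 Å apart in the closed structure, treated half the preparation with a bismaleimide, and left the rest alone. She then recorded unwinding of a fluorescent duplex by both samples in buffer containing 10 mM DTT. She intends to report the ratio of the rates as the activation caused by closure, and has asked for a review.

Most people would choose the same control, but expect it to be locked already. Cysteines this close can spontaneously form a disulfide that may survive 10 mM DTT, hiding much of the activation. She should assay untreated mutant, crosslinked mutant and wild type in 0, 10, 25, 50, 100 and 150 mM fresh DTT. Bismaleimide links resist reduction, so losses confined to the untreated mutant suggest a disulfide. She should compare rates at the lowest concentration where the untreated-to-crosslinked ratio bottoms out. That may exceed 50 mM, although evidence for this threshold is thin.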